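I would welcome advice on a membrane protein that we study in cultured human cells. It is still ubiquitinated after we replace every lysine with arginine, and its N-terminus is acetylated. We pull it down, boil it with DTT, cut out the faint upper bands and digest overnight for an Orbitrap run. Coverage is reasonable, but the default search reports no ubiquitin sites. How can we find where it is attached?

Cysteine, serine and threonine are the likely candidates, and default searches overlook them. Diglycine on cysteine or serine can survive boiling, a gel and trypsin well enough for identification when the conjugate is abundant. Yours is scarce, so losses to heat and mild alkali matter more.

1. Make standards. Incubate an E2 and its active-site cysteine-to-serine mutant with E1, ubiquitin and magnesium ATP for 30 minutes at 37 °C and pH 7.5. Include reactions lacking ATP.
2. Drop DTT, which cleaves thioesters, and use TCEP if you need reduction. Avoid iodoacetamide, whose double adduct mimics diglycine.
3. Denature your pull-down in SDS at room temperature. Experience with boiling varies, so compare heated and unheated conjugates on a gel.
4. Digest standard and substrate bands overnight with trypsin in 50 mM ammonium bicarbonate. Extract with 50% acetonitrile and 5% formic acid.
5. Search for variable +114.0429 Da on lysine, cysteine, serine and threonine, including charges three and four. Demand an accurate precursor, fragments excluding neighbouring residues, and absence from unmodified controls.
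6. Expect to identify both standards. If you cannot, fix the preparation first. The evidence for survival rests on one purified enzyme, so this check matters on your instrument.
7. If only the standards work, lability is still possible. Try Arg-C Ultra and Lys-C for 3 hours at pH 5 and 37 °C. Its benefit for diglycine is untested, so compare both digests on the standards.
8. If sites remain elusive, digest light-labelled conjugates and heavy-labelled unmodified protein separately, then mix. Subtract the protein's median from each peptide's log2 light-to-heavy ratio to obtain r. The apparent missing fraction is 1 − 2^r. Replicate and mutate candidates, since depletion only suggests a region.

A blank result does not exclude a site. Ubiquitin may be spread thinly over many residues or sit on poorly detected peptides.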